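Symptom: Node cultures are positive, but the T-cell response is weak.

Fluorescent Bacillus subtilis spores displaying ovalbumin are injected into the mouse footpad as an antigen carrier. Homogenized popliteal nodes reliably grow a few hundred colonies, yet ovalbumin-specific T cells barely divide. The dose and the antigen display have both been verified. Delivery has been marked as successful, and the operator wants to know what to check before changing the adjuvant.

Possible cause: The spores may be reaching the node without entering its lymphoid tissue. A dissected node brings along its capsule and pieces of lymphatic vessel, and organisms held there can account for hundreds to a thousand colonies. Closer trimming and extra washes are unlikely to remove them all. That range rests on limited evidence from one species, so measure the distribution of your own carrier.

Diagnosis:

1. Inject a fresh group and reserve some animals for culture and others for histology on the same day. Leave the tissue around the histology nodes in place.

2. Keep those nodes at 4°C for 24 hours in 4% paraformaldehyde and another 24 hours in 30% sucrose. Embed, freeze and section lengthwise at 10 µm, sampling several depths.

3. Work out how much to examine. A node holding N organisms gives about N × f sightings when a fraction f is imaged. The chance of missing them all is exp(−N × f), or higher if they clump.

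4. Label B220, CD3 and nuclei (DAPI) in channels separate from the reporter.

5. Scan each section completely at about 40×, out past the capsule. Tally every intact organism under surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Calculate each animal's share in the last two. This step decides the diagnosis, and a few selected fields cannot replace it.

6. Compare with nodes from mice given unlabeled spores, and confirm that colonies grown without selection retain the reporter. If you add an antibody against the carrier, expect it to stain debris too.

Action: If cultures grow but the organisms are all peripheral, treat delivery as unproven and revisit the route or sampling day. If intact organisms also lie in the lymphocyte zones, live delivery is supported for that day, and the adjuvant is a reasonable next suspect. Keep plating in either case, because fluorescence does not establish viability.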